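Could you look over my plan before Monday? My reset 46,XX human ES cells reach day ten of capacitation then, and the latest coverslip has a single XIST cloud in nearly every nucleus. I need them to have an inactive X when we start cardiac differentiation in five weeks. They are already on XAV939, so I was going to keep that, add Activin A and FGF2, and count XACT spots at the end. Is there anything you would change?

Those clouds come from newly established inactivation, which can erode during expansion. Bank cells on Monday and expand in E8. Continued Wnt inhibition won't protect the X, and XIST fades sooner in your proposed medium.

Score XIST, H3K27me3 and XACT together on Monday, at three weeks and before differentiating. Call erosion when the XIST and H3K27me3 domains are both gone and XACT is biallelic. XACT alone misleads, because a newly silent X may retain it.

Start early, as E8 only slows the loss. Evidence is sparse, so compare both media on sister wells.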